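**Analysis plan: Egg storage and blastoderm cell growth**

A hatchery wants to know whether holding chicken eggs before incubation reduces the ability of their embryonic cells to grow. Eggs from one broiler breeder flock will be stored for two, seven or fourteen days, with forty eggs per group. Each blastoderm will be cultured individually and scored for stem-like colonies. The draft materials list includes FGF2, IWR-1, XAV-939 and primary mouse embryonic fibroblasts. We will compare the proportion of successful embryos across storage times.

The primary fibroblasts on the materials list would undermine this comparison. In this medium they allow only about a tenth of chicken embryos to form stem-like colonies, even with both inhibitors. With perhaps four successes in the freshest group, there would be little room to detect a decline. We will substitute STO feeders, which should bring baseline success to a large majority.

**Preliminary check.** The advantage of STO is unexplained and has not been established across breeds or laboratories. We will therefore confirm a high baseline and suitable inhibitor doses with spare fresh eggs.

**Feeders.** A single STO batch will be grown in DMEM with 10% fetal bovine serum, arrested with mitomycin C (10 µg/mL, two hours), washed and frozen. Aliquots will go into 24-well plates coated with 0.1% gelatin one day before seeding.

**Culture.** Collection will be staggered so that every plate carries all storage groups. Each area pellucida will be gently dispersed into one well containing both inhibitors and 4 ng/mL FGF2, without PD0325901 or CHIR-99021. Medium will be replaced daily. At two to three days, colonies will receive five to seven minutes of Accutase and move to new STO in 12-well plates. Slow wells will get no extra FGF2, since high doses reduce passaging ability.

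**Outcome.** A blinded observer will identify flat colonies with large nuclei and prominent nucleoli. Efficiency equals embryos with such colonies divided by embryos seeded. We will give 95% binomial intervals and fit a logistic regression on storage days. If most two-day wells differentiate, we will investigate the feeders before interpreting storage effects.

**Validation and scope.** Cultures from each group will undergo SSEA-1 staining, embryoid body testing for three germ layers, and comparison of POUV, SOX2 and NANOG with fresh blastoderm. Reduced expression and decline after several passages are normal here and will not alone count as storage damage.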